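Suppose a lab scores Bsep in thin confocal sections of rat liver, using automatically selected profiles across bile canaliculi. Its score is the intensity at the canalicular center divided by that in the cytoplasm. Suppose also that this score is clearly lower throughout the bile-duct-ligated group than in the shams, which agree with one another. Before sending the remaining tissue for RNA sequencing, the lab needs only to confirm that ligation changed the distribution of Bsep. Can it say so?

**1. When does reading Bsep at the center put an experiment at a disadvantage?**

It does so when the experiment needs the sharpest separation between cholestatic and control liver. On automatically selected, top-ranked profiles from thin sections, Bsep at the Zo-1 junction peaks divided by nearby cytoplasmic Bsep distinguishes the groups better than center ratios do. Center/junction misses the change altogether, and the fraction of total signal inside the canaliculus discriminates much less well than the junction ratio.

**2. Does that undermine the fall in this lab's score?**

It does not. The lab uses center/cytoplasm, which detects Bsep internalization after duct ligation, although less strongly. Lower sensitivity would matter if the groups were hard to tell apart. Here the fall is clear across the ligated animals, and the shams are consistent.

**3. Should the images be rescored before the work continues?**

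There is no need, since the question is simply whether the distribution changed, and a wider gap would give the same answer. The lab should report the fall in center/cytoplasm as confirmation and send the tissue for sequencing.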